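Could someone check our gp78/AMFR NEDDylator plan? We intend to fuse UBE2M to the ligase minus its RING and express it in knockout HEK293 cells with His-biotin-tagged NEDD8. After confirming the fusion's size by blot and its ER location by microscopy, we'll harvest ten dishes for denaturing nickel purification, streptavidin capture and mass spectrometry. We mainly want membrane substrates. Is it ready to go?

**Best answer:** Most people would ask about sticky contaminants, but two purification steps, one denaturing, deal reasonably with those.

What catches my eye is that you remove as little as possible and trust the remainder to work. Activity doesn't always decline steadily as a molecule gets shorter, because a retained segment can obstruct an otherwise competent core. People trimming RNAs meet this when an intermediate fragment misfolds and a shorter one recovers, probably because leftover strands pair where they shouldn't.

Your RING deletion is that intermediate fragment, still carrying the whole membrane region. For AMFR, this design is expressed but gives little labeling and no detectable modification of FAF2, a known membrane-anchored substrate. Both your checks could pass, and the screen would still miss the proteins you want. Poor access for UBE2M is one possible explanation, but it hasn't been demonstrated.

You don't need an anchored fusion to label an anchored substrate: AMFR's cytosolic CUE domain, alone or extended through G2BR, supports FAF2 labeling. Build both beside your current design. Before growing ten dishes, blot small cultures for each fusion, total NEDD8 conjugates and modified FAF2, including unfused AMFR for background. Soluble fragments may miss substrates recognized inside the bilayer, but a nearly inactive fusion is no way to recover those. Scale up two constructs that show both overall labeling and transfer to FAF2.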